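A microbiologist naturally assumes that one cytometer event is one cell. Yet Candida yeast lacking the wall-cutting enzyme Cht3 stay attached after dividing in rich broth, and each cluster passes as a single bright event. Whenever units travel together, their number is underreported, and the missing quantity turns up as signal per object.

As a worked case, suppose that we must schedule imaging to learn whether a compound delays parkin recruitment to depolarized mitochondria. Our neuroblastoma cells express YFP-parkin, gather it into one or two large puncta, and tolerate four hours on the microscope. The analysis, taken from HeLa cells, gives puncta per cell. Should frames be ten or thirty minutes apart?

The punctum, like the yeast cluster, registers once whatever it contains. After it appears, further parkin makes it larger and brighter while the count barely moves. Treated cells could therefore seem to have caught up when they still lag, at either frame rate. The yeast can be grown apart on nutrient-poor agar, but here clustering is part of the response, so the measurement must change.

Follow total punctum area per cell, together with the ratio of mean punctum fluorescence to that of the same cell's remaining cytoplasm. A rise in counts after depolarization does not show that counts can detect partial inhibition. Make sure that the size filter retains large clusters, image controls every ten minutes in a pilot, and choose an interval that puts several frames on the rising part of the area and intensity curves.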